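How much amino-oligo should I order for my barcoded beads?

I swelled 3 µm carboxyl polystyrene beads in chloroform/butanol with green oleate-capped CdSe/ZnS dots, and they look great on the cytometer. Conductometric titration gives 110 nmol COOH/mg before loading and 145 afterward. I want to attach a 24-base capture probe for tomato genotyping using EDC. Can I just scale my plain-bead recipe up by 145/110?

No, because your capacity has probably gone down. After swelling, a reasonable first guess is a third of what the plain beads could couple.

You might expect greasy dots to sink into polystyrene, but they tend to end up on its surface. The likely story is that they occupy carboxyls there, while their oleate adds groups that respond to titration but are out of reach of your probe. Neither 145 nor 110 tells you how many sites you can use.

Before ordering, test the green beads themselves with a cleavable amine:

1. Set up replicate 5 mg portions of green beads, original beads and beads swollen in solvent alone. Include tubes that will get no EDC.
2. Give them an hour in pH 5 MES with excess EDC/sulfo-NHS.
3. Switch to pH 8 phosphate, add the pyridyl disulfide amine N-APPA, and leave overnight. Check in extra tubes that more reporter gives no more signal.
4. Wash thoroughly, then add roughly 4 mM TCEP for 45 minutes to release 2-thiopyridone.
5. Spin, save the liquid, and add two further washes to it. Read this pool at 343 nm. Keep beads out of the cuvette, since they scatter and the dots absorb.
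6. Work out nmol/mg = 10⁶AV/(8,000 × l × m), using blank-subtracted absorbance A, pool volume V in mL, path l in cm and mass m in mg.

An oligo is much larger than this reporter, so take the answer as the most you could attach and find the best probe input with a small dilution series.

If you have electron microscopy, look for dots at the rim. A zeta potential that has become less negative is another clue, though a steady one doesn't clear the beads. My one-third guess has little data behind it, so let your own side-by-side result decide.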